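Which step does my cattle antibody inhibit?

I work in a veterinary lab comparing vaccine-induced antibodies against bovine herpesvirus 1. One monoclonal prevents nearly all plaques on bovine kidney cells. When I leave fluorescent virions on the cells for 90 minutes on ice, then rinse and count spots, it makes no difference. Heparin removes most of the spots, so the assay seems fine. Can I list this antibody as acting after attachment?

**Best answer:** Not yet. Heparin shows only that you can detect tethering. An antibody could spare that yet weaken firm binding at 37°C, perhaps halving retention. This is unproven for your virus, so test it.

Expose cells to pretreated virions at 37°C for 20 minutes, swap to medium with the same antibody, and fix after another 100. Count surface plus internal particles against an inactive antibody control. Using separate capsid and envelope labels, also score the envelope-free fraction. Lower totals suggest weakened attachment, while normal totals with a smaller envelope-free fraction support blocked penetration. Meanwhile, report only that binding on ice was unchanged.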